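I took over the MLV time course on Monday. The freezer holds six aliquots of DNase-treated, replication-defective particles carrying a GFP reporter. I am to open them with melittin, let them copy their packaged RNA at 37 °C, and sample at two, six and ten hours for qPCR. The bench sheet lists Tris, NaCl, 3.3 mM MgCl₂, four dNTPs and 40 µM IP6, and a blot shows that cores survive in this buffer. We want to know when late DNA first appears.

There are no ribonucleotides on this sheet. Without them I should expect little DNA and hardly any long product, despite the dNTPs and IP6. I will add neutralized ATP to 6.7 mM final, though the same amount of CTP would serve. The blot does not reassure me, because GTP, UTP and extra IP6 all preserve cores without bringing back full synthesis. I have to choose my buffer by DNA yield. Since this requirement is known from only one MLV buffer system, I will spend the first aliquot on tubes with and without ATP.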